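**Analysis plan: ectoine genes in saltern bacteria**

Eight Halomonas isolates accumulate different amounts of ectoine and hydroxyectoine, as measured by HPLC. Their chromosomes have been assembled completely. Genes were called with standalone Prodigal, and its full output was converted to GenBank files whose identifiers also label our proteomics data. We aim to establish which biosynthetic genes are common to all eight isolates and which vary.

The usual approach is to give antiSMASH the existing annotation, and its weakness is that any omitted gene stays omitted. This matters with default Prokka, which rejects coding sequences overlapping predicted RNAs, even a dubious tRNA on the opposing strand. Such projects should supply unannotated DNA and let antiSMASH find the genes.

Our files contain the full output of standalone Prodigal, which neither predicts RNAs nor filters genes against them. That source of false absences does not exist here, and we will use the annotations as they stand.

1. Each genome will be run with `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir H1_results H1.gbk`, changing the names for each isolate.
2. Corresponding genes will be identified from protein similarity and their arrangement. Existing identifiers will link them to the proteomics data.
3. Apparent absences will receive the standard genome-wide tblastn search, particularly because the ectoine hydroxylase gene can lie outside the main cluster.
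4. Genes will be scored as present, disrupted or absent, and the scores will be set beside the HPLC measurements.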